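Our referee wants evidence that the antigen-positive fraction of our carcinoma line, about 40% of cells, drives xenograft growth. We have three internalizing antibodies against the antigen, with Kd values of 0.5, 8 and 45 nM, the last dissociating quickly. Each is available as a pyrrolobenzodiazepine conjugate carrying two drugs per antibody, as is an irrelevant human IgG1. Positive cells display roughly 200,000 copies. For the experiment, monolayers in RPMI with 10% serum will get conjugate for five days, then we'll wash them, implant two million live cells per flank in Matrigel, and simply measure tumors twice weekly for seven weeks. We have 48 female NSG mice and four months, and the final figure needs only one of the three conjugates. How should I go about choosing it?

My first instinct is the 0.5 nM antibody, but I need to remove the positive 40% while leaving the other 60% unharmed. Otherwise smaller tumors tell the referee nothing about the antigen.

Is delivery limiting? Even the 45 nM antibody, at an assumed 1 nM, occupies about 2% of 200,000 sites, or over 4,000 per cell. Fast dissociation may reduce uptake, but with five days and such a potent payload, I can't dismiss it.

Could delivery be excessive? Assuming 100,000 positive cells per mL, one full round of internalization at two drugs per antibody brings in 40 billion molecules per mL, about 70 pM if it all escapes. Free pyrrolobenzodiazepine dimers typically cross membranes and kill at picomolar to low hundreds of picomolar levels. Only 15% would need to escape to reach 10 pM, and I've left out receptor replenishment and higher exposure next to positive cells. A noncleavable linker would greatly reduce this, but I haven't been told the linker. Bystander damage is thus a real risk, and the irrelevant IgG1 won't reveal it because it lacks targeted uptake.

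Would washing and counting live cells protect me? No, because cells with crosslinked DNA can exclude dye yet never form a tumor. A weaker binder might deliver enough to kill its target with less spillover, though a lower dose of the tight binder might do likewise. Kd can't settle that. Treatment and tumor growth take about eight of my seventeen weeks, so I can afford three to find out.

I'll titrate all three conjugates and the control on the mixed monolayer at the intended density, volume and duration. I'll measure depletion by flow with a noncompeting antibody, and sort the surviving negative cells for colony formation against untreated negatives. The mice get whichever conjugate and dose removes the positives while preserving that growth, even if it is the weakest binder, and none goes forward if all fail. I'm confident in that criterion, though unsure which antibody will win.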